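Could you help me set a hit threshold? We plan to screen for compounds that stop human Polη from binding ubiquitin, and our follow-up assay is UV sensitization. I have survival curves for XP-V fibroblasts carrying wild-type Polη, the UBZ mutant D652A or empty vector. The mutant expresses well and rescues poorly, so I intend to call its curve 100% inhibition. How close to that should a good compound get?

Hold off on the threshold, because a perfect inhibitor might never reach it. UBZ point mutants can be scarce on chromatin and protect cells much less than nuclear-targeted Polη with no UBZ at all. Recalibrate first.

1. Add stable, expression-matched pools carrying residues 1–511 with a C-terminal nuclear localization signal. That fragment also lacks the PCNA-binding box PIP2, so include a full-length PIP2 mutant.
2. Immunoblot whole-cell, detergent-soluble, nuclease-released chromatin and insoluble fractions from every pool, with and without UV.
3. Find D37, the dose leaving 37% survival. Estimate the UBZ's share of rescue as (PIP2 mutant − truncation)/(wild type − vector).
4. Compare full-length protein mutated in all three PIP boxes with the truncation mutated in PIP1 and PIP3. Worse rescue by the latter suggests that PCNA binding masks a UBZ contribution.

If D652A is depleted from chromatin and underperforms the truncation, base your threshold on step 3 and expect partial sensitization. Keep it provisional, since the truncation also loses regulatory sites, and a drug-bound domain may behave differently from a missing one.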